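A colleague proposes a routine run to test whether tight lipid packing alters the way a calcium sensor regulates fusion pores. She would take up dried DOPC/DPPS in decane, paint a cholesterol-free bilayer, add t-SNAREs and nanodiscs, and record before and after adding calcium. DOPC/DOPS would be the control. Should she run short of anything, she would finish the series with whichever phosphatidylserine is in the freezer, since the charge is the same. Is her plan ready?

The plan needs two changes. First, DPPS does not dissolve in decane, a point learned at the bench rather than from solubility measurements, so she cannot paint her test membrane. Second, equal charge does not make the lipids interchangeable. Without cholesterol, DPPS largely stops synaptotagmin-1 from penetrating and stabilizing pores in calcium, while DOPS allows both.

She should suspend each 80:20 mixture in water at 30 mM and combine 5 µl with 1 µl of t-SNARE liposomes (about 400 µM lipid, 400 nM protein). This goes over the aperture for 60 minutes of vacuum drying with the cup horizontal. She then mounts it immediately, adds trans buffer, presses on the cup to unplug the hole, adds cis buffer and reseals with a brush of plain decane. Once the bilayer forms, she exchanges the cis buffer and adds nanodiscs. The method works with syntaxin-1A/SNAP-25B and is a starting point for other t-SNAREs.

She should stock enough DPPS for the whole series, dry test and control alike, and report their starting ratios.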